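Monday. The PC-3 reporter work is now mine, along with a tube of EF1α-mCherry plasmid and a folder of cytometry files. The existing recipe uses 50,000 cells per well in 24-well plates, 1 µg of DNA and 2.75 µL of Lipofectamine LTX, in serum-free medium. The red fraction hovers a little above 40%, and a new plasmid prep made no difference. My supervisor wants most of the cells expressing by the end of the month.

My first impulse is to add plasmid, but that assumes the cells are short of it. PC-3 takes up DNA very well and also reacts to it, probably through sensors such as cGAS and IFI16. The resulting defences could be shutting expression down. We may be about ten times past the best dose, and backing off could get us to something like two-thirds positive.

So the DNA series comes first.

1. I'll keep the seeding density and set up 1, 0.5, 0.25, 0.1 and 0.05 µg, with triplicates for each harvest. My best guess is 0.1 µg.
2. LTX stays at 2.75 µL throughout. That makes 27.5 µL per µg at my favoured dose, so I'll mark it as deliberate on the plate map. Preserving the customary ratio would mean withdrawing most of the lipid too.
3. I won't make up the missing mass with empty vector. Its effect is untested, but it would put back the very material I'm trying to remove.
4. Untreated and lipid-only wells will give me baselines.
5. At 24 and 48 hours I'll collect the red percentage, median brightness and live count, since they may peak at different doses. I'll take the least DNA that sits on the plateau. If we end up sorting, I'll rank by live count times red fraction.
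6. Parallel wells will go to RT-qPCR for IFNL1, which I expect to drop severalfold. Downstream antiviral genes tend to stay switched on even at low doses, so they would tell me little.

Afterwards I'll try leaving serum in during transfection, though I expect only several percentage points from that. Electroporation is my fallback if we need nearly every cell.

I shouldn't promise anything yet. The support for this is narrow, and our construct could behave differently. Even if IFNL1 falls as mCherry rises, I can't claim the mechanism, because lipid-rich complexes might simply work better.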